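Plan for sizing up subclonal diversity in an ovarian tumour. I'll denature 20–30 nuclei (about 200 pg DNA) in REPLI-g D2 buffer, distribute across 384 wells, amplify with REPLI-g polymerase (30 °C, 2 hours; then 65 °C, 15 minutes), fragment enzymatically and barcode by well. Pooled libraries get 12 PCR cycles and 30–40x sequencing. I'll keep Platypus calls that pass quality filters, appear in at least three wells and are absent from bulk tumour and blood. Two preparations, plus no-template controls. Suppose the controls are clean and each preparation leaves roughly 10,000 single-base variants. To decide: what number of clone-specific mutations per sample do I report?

Could errors survive these filters? Amplifying single strands turns lesions and early miscopies into convincing alleles. With roughly 4 × 10¹¹ template bases, even one error per 100,000 gives millions of candidates. Requiring three wells removes most, but recurrent errors at susceptible sites and barcode misassignment could leave thousands. Bulk subtraction retains these artefacts, and no-template controls cannot reveal them. Similar totals may simply reflect similar error rates, so the 10,000 are probably mostly false. I need to process blood nuclei identically to measure the background, then validate candidates by error-corrected sequencing of unamplified tumour DNA. For now, I can report only about 10,000 unvalidated candidates, and no clone-specific mutation count.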